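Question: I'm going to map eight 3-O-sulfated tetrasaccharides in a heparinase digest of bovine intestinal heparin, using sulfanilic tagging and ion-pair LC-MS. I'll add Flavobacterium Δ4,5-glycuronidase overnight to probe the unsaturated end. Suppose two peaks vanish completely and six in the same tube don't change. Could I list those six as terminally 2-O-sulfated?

Best answer: Six of your assignments would rest on nothing happening. If an assay needs something besides the property under test, its negatives include cases that lacked only that extra. Microbiologists meet this when they judge stickiness by settling: cells that cohere well when pressed together may never form sinking clumps in suspension.

Your property is a free 2-OH, and the extra is a surrounding structure that the enzyme will work on. The vanished peaks show that it's active, but not that the other six suit it. In fact, tetrasaccharides of this class frequently resist with no 2-O-sulfate, some probably because the adjacent glucosamine lacks a 6-O-sulfate. Your list would likely include sulfates that don't exist.

Dilute 100 µL of fresh tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0. Add 20 milliunits of Δ4,5 2-O-sulfatase for 24 hours at room temperature. List a peak as sulfated if it shrinks, a product 79.96 Da lighter grows elsewhere in the trace, and its untagged form shows the 232 nm maximum shifted about 2 nm lower.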